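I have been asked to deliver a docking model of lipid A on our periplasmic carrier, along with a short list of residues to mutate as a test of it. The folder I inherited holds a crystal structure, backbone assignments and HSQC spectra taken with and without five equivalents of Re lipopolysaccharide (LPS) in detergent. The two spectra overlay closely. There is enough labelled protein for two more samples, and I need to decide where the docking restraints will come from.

I should repeat the titration with smooth LPS before docking anything. Re LPS is a rough form, and its poor solubility can leave almost nothing available to the carrier, detergent notwithstanding. That overlay therefore neither excludes binding nor gives me restraints. O-antigen should help by dispersing the same lipid A in water.

I'll leave out detergent, match the buffers and work up from 0.1 to roughly 0.8 mg/mL, checking each peak's height against the ligand-free spectrum as I go. If an entire domain fades around 0.2–0.5 mg/mL, it is probably riding on micelles, and I mustn't treat all those residues as contacts.

My restraints and mutation candidates will be clustered surface residues whose √(ΔδH² + (0.14ΔδN)²) exceeds twice the standard deviation. I expect modest movements and no plateau.

Can I dock without the O-antigen? Adding unlabelled carrier to carbon-13 LPS would justify that if a new upfield acyl methyl signal appears while the O-antigen signals stay put.

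The precedent is only one transport system, and shifts give only a region, so I'll present the pose as a hypothesis.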